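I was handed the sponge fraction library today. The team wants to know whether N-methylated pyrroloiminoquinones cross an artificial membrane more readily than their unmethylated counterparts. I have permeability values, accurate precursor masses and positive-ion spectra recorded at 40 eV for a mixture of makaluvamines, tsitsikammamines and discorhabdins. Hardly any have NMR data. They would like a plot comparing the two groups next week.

I must first build the groups from precursor formulas and core fragments, because everything in the plot depends on that split. Within each class, I'll seek pairs separated by 14.0157 Da at both levels. My fragment pairs are 188.0818 and 202.0975 for makaluvamines, and approximately 145.03 and 159.05 for tsitsikammamines. I'll allow for mass bias and consider whether the added carbon could sit on oxygen, sulfur or a side chain. Reference spectrum matches will count too.

Sorting by •CH₃ or CH₄ loss would be quicker, but this ring system can give up both with no methyl present, apparently by rearranging. I would be mixing unmethylated compounds into the methylated group, which could hide a permeability difference or create one.

I have no established N-methyl marker for discorhabdins, so those stay out unless a reference settles them. The other labels remain putative, since the supporting evidence comes from just one instrument and energy. I'll see whether makaluvamines A and I land in the right groups here, and then plot permeability class by class.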